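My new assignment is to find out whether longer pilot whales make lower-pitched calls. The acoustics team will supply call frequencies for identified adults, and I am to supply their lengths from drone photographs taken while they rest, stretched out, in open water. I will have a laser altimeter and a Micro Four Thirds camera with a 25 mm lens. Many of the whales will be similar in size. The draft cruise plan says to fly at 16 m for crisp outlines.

First I need to compare flight heights on a floating, whale-length target that I have measured by tape. Noisy lengths would flatten the slope of frequency against size, and crisp outlines are no assurance against that. With this equipment, straight, stationary dolphins give tighter lengths from 40–50 m than from 16 m, probably because a given height error counts for less higher up. Pilot whales at sea are a different case, so I can't take either height on trust.

I'll calibrate the lens, then make about ten independent hovers apiece at 16, 30 and 45 m, correcting for tilt if the laser leans with the drone. Each estimate is pixel span times height, divided by focal length in pixels. For each height, the standard deviation gives me scatter, and the mean minus the taped length gives me bias.

If the whales turn out to be surfacing instead of resting, the target will serve only for bias, and I'll get scatter from repeat passes over known individuals at all three heights. I'll replace the draft's 16 m with whichever height is most repeatable and acceptably close to the truth.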